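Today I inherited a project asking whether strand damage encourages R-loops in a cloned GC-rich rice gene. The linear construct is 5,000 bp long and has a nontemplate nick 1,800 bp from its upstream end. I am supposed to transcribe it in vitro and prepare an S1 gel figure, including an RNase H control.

What should that control look like? My instinct says blank, but the nick frees a flap that may pair with itself. Digesting the RNA would then leave naked template, so I could get more cutting.

I'll predict the flap's folding first, since this sequence might just reanneal. Then I'll add both enzymes at once, with S1 low enough to spare untranscribed nicked DNA, and look for an 1,800 bp band plus a smear near 3,000–3,100 bp. Omitting the nick, transcription or either enzyme should weaken both. I'll judge hybrid removal separately by S9.6 supershift loss.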